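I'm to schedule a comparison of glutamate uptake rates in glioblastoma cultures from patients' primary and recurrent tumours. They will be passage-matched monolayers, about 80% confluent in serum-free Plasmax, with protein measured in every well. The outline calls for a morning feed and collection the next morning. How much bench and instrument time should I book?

Unequal cell mass is the obvious worry, but the protein measurements cover that. I'm less easy about judging speed from one late visit, since early activity can finish and leave no record of its course. Mineralised gels under mouse skin come to mind: they can hold mineral for a few weeks, then lose it before a late scan.

My next-morning collection could be that scan. If both cultures have run dry, I'll understate both rates and miss any real difference.

These cells can clear the medium's roughly 100 µM glutamate in about three hours, leaving 21 nearly empty, so a day's consumption just equals supply. Others report mixed results, so I'll check ours first. I'll book a full bench day for samples at 0, 0.5, 1, 2, 3 and 6 hours, plus the 24-hour collection, and instrument time for all seven with cell-free controls. Rates will come from the early linear decline alone.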